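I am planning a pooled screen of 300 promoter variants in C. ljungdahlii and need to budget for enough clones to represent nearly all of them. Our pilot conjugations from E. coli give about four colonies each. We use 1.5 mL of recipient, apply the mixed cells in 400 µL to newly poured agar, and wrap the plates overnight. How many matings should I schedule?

Each clone in your library begins as a rare encounter in which a donor stays attached to a recipient long enough to pass on a plasmid. Even good conditions convert only a few recipients per million. Liquid on the plate lowers that rate, probably by keeping cells apart. Your pilot combines a wet surface with few recipients, so multiplying it up would commit you to hundreds of poor matings. Improve the yield before setting the budget.

1. Dry rich, antibiotic-free 1.5% agar plates for one to two days at 37 °C, upside down and unsealed, or age them for a fortnight. A short airing is unlikely to do the job. Equilibrate them anaerobically.
2. Collect 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor at 0.2–0.5 per plate. Include 10 mL of helper if your donor lacks transfer genes.
3. Wash the E. coli in anaerobic medium, suspend them in roughly 100 µL, and add the recipient pellet with as little extra liquid as possible.
4. Spread the cells and leave the plates unwrapped in the anaerobic incubator at 37 °C for 12–20 hours, so that the mixture dries right down.
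5. Harvest into 2–3 mL of medium, embed in selective medium with 1.5% low-melting agarose at about 37 °C, and count after three to seven days. Check a few plasmids by recovery into E. coli and digestion.

Run this in triplicate to measure Y, your mean colonies per mating. Drying has not been widely tested, so do not budget on an assumed improvement.

For V equally represented variants and an expected coverage P, you need approximately −V × ln(1 − P) independent clones. Covering 99% of 300 variants takes about 1,400, so schedule at least 1,400/Y matings. Allow extra for uneven representation and sibling colonies, and sequence the final pool to confirm coverage.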